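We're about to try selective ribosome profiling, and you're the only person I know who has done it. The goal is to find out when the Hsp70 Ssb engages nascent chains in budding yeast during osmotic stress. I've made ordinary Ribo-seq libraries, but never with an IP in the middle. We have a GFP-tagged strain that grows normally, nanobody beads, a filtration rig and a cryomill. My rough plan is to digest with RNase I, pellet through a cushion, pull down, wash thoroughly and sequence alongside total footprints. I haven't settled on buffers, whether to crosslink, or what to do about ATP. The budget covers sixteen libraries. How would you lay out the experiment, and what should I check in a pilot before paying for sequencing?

Your plan is sound. I'd do it without crosslinking and deplete ATP at lysis, because Ssb grips substrates in its ADP state and releases them when ATP binds.

Use twelve libraries for paired IP and total footprints from three replicates each of unstressed and stressed cells. Spend the other four on duplicate IP and total pairs from a mixing control for binding after lysis. For that, mill your tagged cells with untagged cells expressing a foreign protein that Ssb should bind, whose footprints should stay out of the IP.

Grow about 500 mL to 1 L per sample to an OD600 of 0.5. Start with 0.4 M NaCl for ten minutes, filter quickly without rinsing, and freeze. Mill with 20 mM HEPES pH 7.5, 140 mM KCl, 10 mM MgCl2, 0.1% NP-40, 100 µg/mL cycloheximide and protease inhibitors. Have hexokinase (about 100 U/mL) and 0.2% glucose present as the powder thaws. Digest, pellet through 25% sucrose, and save a tenth as the total. Bind the rest for 30 to 60 minutes in the cold, then give it four quick washes at the same salt, since long washes lose Ssb.

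In the pilot, check that:

- Enough polysomes remain at your stress time point, since osmotic shock transiently inhibits initiation. If not, harvest later.
- An RNase I titration gives mostly monosomes without eroding the 80S peak.
- Ssb-GFP pellets with ribosomes in both conditions, and the beads capture most of it.
- The IP yields far more RNA than an untagged or free-GFP control, ideally tenfold, with footprints near 28 to 30 nucleotides.
- Adding ATP instead of depleting it sharply reduces ribosome recovery, which is your best evidence of substrate binding.

Only if recovery remains poor would I try brief crosslinking, which brings its own biases.

When you analyse the IP to total ratio along each gene, remember that the bound segment lies at least 30 or so residues behind the codon being read.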